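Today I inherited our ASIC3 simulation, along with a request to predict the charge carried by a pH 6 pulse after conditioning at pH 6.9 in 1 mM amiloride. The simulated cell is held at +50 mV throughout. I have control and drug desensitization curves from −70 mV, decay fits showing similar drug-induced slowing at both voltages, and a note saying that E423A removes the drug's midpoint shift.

The charge scales with the fraction of channels available before the pulse, so that input matters most. If I reuse the −70 mV drug curve, I will predict that many channels escape desensitization. At +50 mV, however, amiloride's block weakens and its midpoint shift shrinks to roughly 0.1 units. Most channels could then be desensitized at pH 6.9, making my answer several times too large.

The decay fits cannot justify the shortcut, since slowing persists even when the shift is lost. Nor does E423A establish a site outside the field, because it disturbs desensitization without any drug.

I will request concurrent control and drug curves at both voltages, with matched calcium and internal solutions. They should run from pH 8 through 20 seconds of conditioning to a drug-free pH 6 test, with 0.05–0.1 unit spacing near the midpoint and a check of longer conditioning. Fitting 1/[1 + 10^(n(pH50 − pH))] with n free will give me availability. Block, decay and availability will each get their own voltage dependence, and until then my prediction is provisional.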